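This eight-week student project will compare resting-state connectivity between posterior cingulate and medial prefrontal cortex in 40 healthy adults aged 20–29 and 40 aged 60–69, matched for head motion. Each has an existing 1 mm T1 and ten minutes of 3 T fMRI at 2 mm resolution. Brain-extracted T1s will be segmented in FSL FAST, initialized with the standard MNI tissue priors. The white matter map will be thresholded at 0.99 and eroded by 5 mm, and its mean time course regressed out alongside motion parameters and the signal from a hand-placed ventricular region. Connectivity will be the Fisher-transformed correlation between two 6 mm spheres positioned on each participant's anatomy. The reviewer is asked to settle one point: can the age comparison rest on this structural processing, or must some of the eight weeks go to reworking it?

The natural worry is that your older brains, with larger ventricles and thinner cortex, fit the young-adult MNI priors less well, so that segmentation error could masquerade as an age effect. But FAST, as you describe it, uses those priors only to get started. It then fits each person's own intensities, and on a 1 mm T1 deep white matter is clearly distinct from grey matter and CSF at either age. The uncertain voxels lie mainly at boundaries, which your 0.99 threshold and 5 mm erosion discard.

Age-related white matter lesions could look dark enough to be labelled grey matter. That would matter if you were measuring tissue volumes, but here they simply drop out of a nuisance mask. Any that remain contribute white matter signal anyway.

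Could the regressor pick up cortical signal and remove real connectivity unequally? A 5 mm margin is two and a half functional voxels, which is generous against partial volume and ordinary registration error. The opposite risk is that erosion leaves too little, particularly around lesions. However, the centrum semiovale is thick enough that a core should survive in healthy people in their sixties, and a mean time course does not require equal mask volumes across groups. That warrants a glance at the output, with no change of method.

The segmentation has no other route into your result. The ventricular region is placed by hand and the spheres follow individual anatomy, so neither inherits a template mismatch, and you have already matched motion. A custom template would therefore cost weeks to produce what is likely to be nearly the same regressor.

I am confident the age comparison can rest on this structural processing. Keep it as written, overlay each final mask on the functional image to confirm it is well populated and within white matter, and give the eight weeks to the connectivity analysis.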